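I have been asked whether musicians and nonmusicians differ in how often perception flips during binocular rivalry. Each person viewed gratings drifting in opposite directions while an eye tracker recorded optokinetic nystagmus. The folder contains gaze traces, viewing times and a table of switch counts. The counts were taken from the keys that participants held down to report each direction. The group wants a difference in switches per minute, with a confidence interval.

Rivalry counts come about in two ways: observers report their switches, or software infers them from reversals in the slow eye movements. The second route would need care. A detector that misses a fraction of switches and adds a steady trickle of false ones reads high for slow switchers and low for fast ones. It can shrink a group difference even while correlating well with reports, so I would calibrate it before interpreting the gap.

My table, though, was built from the keys. The gaze traces contributed nothing to those counts, so there is no eye movement detector whose errors need undoing.

I will do the ordinary analysis. I'll count changes from one exclusive percept to the other, leaving out returns to the same percept after a mixed period, and divide by each person's viewing time. Then I'll compare the group means with a Welch confidence interval, using one rate per person. The result goes out as a difference in reported switch rate, with no correction applied.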